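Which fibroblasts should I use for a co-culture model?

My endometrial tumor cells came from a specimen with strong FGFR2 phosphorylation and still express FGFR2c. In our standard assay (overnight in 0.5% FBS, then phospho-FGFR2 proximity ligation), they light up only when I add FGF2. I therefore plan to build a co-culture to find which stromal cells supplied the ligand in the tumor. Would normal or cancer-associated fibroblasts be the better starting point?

Best answer: Before buying either, check whether the tumor cells supply it themselves. Your assay hasn't excluded that. Their FGF2 may dwindle overnight in low serum, leaving an idle receptor that still responds perfectly to the recombinant protein. Fibroblasts could then look essential merely because they replace what starvation took away.

Run the monoculture for 16 hours in fresh 10% FBS, with a 0.5% plate beside it. On both plates, stain for FGF2 without adding any, and measure puncta per nucleus with and without 300 nM infigratinib for the final half hour. Keep your FGF2 positive control, though it may add little if activation is already near maximal.

If ligand and inhibitor-sensitive signal appear only in full serum, pursue an autocrine loop first. See whether the signal survives washing and 30 minutes in low serum, compare neutralizing anti-FGF2 with matched IgG, and knock down FGF2 to establish the source.

This effect isn't widely documented, and other labs find FGF loops that persist without serum, so let your two plates decide.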